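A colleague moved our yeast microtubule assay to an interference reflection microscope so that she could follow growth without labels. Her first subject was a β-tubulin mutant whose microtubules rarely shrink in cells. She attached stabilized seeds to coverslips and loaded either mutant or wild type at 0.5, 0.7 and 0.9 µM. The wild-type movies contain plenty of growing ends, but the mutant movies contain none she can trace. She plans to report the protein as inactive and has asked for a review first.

These movies cannot support that report. With any optics, seeds elongate measurably only within a concentration window. Too little tubulin gives no growth, while too much assembles or aggregates in solution. Rare shrinkage in cells suggests that this mutant favors assembly, so all three loadings may lie above its window. I recommend the following work.

First, dilute the pure mutant from the confirmed wild-type range to well below it, for example 0.5, 0.3, 0.2, 0.15 and 0.1 µM. This matters most, because such a mutant may behave well at roughly a third of the usual concentration, where wild type does nothing.

If growth appears, measure several concentrations in that range and repeat independently. Fit each protein to v = kC − b, where v is growth rate and C is total tubulin. The slope k reflects the apparent on-rate and can be compared even if the windows never overlap. The apparent critical concentration, b/k, is a long extrapolation and should not guide loading.

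Only if every dilution fails, mix mutant and wild type 1:1 at totals of 0.5, 0.7 and 0.9 µM, pairing each with pure wild type at the same total. Also run wild type alone at 0.45 µM, its largest share in any blend. If that chamber stays bare while the blends grow, the mutant is contributing. Repeat independently, then compare slopes and matched rates. Report these as properties of the blend, since the effect need not scale linearly with mutant fraction. Blending has little evidence behind it, so that control is essential. Should the blend also fail, a smaller mutant fraction is reasonable but untested.

Finally, bare seeds prove neither inactivity nor excessive assembly. Pelleting a warmed reaction would help show whether polymer or aggregates are forming away from the surface.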